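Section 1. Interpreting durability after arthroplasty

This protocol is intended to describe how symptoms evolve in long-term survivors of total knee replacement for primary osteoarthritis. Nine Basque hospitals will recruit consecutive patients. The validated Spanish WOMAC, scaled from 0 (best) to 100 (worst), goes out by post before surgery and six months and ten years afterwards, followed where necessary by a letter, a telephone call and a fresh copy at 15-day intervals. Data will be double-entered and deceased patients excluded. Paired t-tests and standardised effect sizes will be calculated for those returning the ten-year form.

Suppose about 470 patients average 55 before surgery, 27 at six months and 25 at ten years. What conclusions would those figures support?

I see a 28-point improvement by six months and a 30-point improvement at ten years, so my first question is whether these means describe the same people. The analysis is restricted to ten-year respondents and is paired, so the fall cannot arise simply from severe cases dropping out of the later average.

Respondents could still be healthier than the survivors who stayed silent. Worse preoperative scores among nonrespondents would not necessarily inflate the gain, since people who start worse often improve more, although they finish somewhat worse. What pairing cannot cancel is nonresponse caused by later deterioration. As a rough illustration, if 30% of survivors were missing and scored 15 points worse at ten years, the overall mean would be 29.5. That would erase the apparent two-point late gain but leave most of the benefit. To halve the benefit from a baseline of 55, the missing patients would have to average 75, which I find implausible, and the repeated reminders should help limit their number.

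I also wonder what else differs between the measurements. The questionnaire and postal method are constant, but the patients are ten years older, and some will have disease in other joints or will have had further surgery. Ageing would tend to worsen WOMAC, while revisions and adjusted expectations could improve it. I would not assume these cancel exactly, but a plausible net shift of a few points matters only to the small late difference. The stated aim is to describe survivors' symptoms, so excluding deaths is appropriate.

I would conclude that, among responding ten-year survivors, symptoms improved substantially by six months and were about equally good at ten years. The 30-point gain is clinically important, with an effect size of roughly 1.5 to 2 if the baseline standard deviation is 15 to 20. The further two points are clinically negligible even if statistically significant. The figures support durable average relief in this group, without establishing implant survival, the course between assessments or the outcomes of those who died.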